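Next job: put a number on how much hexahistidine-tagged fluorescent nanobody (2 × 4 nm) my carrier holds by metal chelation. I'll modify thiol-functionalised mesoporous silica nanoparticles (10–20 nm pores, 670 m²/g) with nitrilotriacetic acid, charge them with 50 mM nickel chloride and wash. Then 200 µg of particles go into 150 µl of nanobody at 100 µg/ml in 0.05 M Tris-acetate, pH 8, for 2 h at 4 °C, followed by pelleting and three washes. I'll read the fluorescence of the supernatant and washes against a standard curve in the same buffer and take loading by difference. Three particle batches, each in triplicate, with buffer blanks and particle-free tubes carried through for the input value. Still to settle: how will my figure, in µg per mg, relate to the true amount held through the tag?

Let's follow the protein. We start with 15 µg over 0.2 mg of particles, so our figure cannot exceed 75 µg/mg. Some sticks to the tube, which the particle-free input largely corrects. The rest meets about 0.13 m² of nominal surface, through pores wide enough to admit it. At roughly 10 nm² per 15 kDa molecule, a monolayer would hold around 300 µg. Even if only a tenth is accessible, we have room for everything we added.

Once inside, a nanobody can find nickel through its tag, but it can also adsorb to residual silanols or the organic coating, or be retained by disulfide exchange with leftover thiols. Would that be a minor share? We can't assume so. Proteins readily adsorb to mesoporous silica, and our buffer has modest ionic strength, with no added salt, detergent or imidazole. The nanobody's charge and dye will affect how strongly it sticks, but this route could plausibly rival chelation.

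Next we pellet and wash. Free protein in the pore liquid mostly comes out and is counted, while adsorbed protein largely stays, since the same buffer gives it little reason to leave. Finally we read fluorescence. Leached nickel could quench it and inflate loading, but after washing there should be too little to matter much. The subtraction therefore counts everything retained, however it is held.

So our figure is total loading and an upper bound on tag-mediated loading, probably an overestimate, by an amount that needs testing. If it approaches 75 µg/mg, it also reflects the supply of protein rather than capacity. We should run nickel-free NTA particles and, ideally, untagged nanobody on charged particles. We should also elute loaded particles with about 250–500 mM imidazole, alongside a salt-matched wash and with matched standards. The nickel-dependent, imidazole-releasable portion is our best estimate of what the tag holds.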